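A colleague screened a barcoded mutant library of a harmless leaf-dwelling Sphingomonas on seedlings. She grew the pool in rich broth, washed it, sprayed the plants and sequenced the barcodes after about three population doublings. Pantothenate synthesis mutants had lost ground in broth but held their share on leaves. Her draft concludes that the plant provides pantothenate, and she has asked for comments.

Barcodes can hold steady while mutants divide on coenzyme A made from broth pantothenate. An eightfold surplus would last this entire screen, and losing ground in broth cannot exclude that, since leaves may demand less. This explanation is untested here, so she should check it. She should grow mutant and parent individually in defined medium with ample or yield-limiting pantothenate, verify viability, and inoculate leaves with and without supplement. She should then count from attachment over many generations. If only depleted mutants stall and supplementation rescues them, carryover probably concealed a requirement for synthesis.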